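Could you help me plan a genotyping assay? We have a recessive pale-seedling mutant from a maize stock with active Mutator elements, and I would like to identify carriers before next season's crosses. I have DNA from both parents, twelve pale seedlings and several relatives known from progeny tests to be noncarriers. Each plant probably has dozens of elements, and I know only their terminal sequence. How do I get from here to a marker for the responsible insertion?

Your marker needs the flank of an insertion that tracks with the phenotype, so begin by displaying the flanks as bands. Ligation and nesting would add work that you probably don't need.

1. Make an outward primer matching 26–32 bases of the element end, melting near 65°C or higher, with a 5' tail of about 19 bases.
2. Make at least four walkers, each comprising that tail, ten degenerate bases and a different 3' six-base palindrome, preferably GC-rich. Try them separately.
3. Mix 30–40 ng DNA with 0.2 µM element primer and 0.3–0.5 µM walker. Use Taq, since proofreading could erode the palindrome.
4. Give about 20 cycles annealing and extending at 72°C, followed by just one to three annealing at 55–65°C. Never exceed five.
5. Dilute 20- to 30-fold into fresh mix with 0.4 µM tail primer, and run 23–29 two-step cycles at 70–72°C.

Step 4 matters most. Maize offers so many walker sites that you might expect irrelevant products to dominate. However, those require two apparently inefficient walker events, while your linearly enriched flanks require one. You can therefore expect sharp bands to be real junctions, provided the cooler cycles stay few.

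This explanation is inferred, and experience covers one maize element family, so run each DNA with either primer alone and reamplify those tubes too. Faint smears are fine. Walker-only bands call for fewer cool cycles, while element-only bands suggest inverted copies or mispriming. Nest only if background persists.

Next, find a band present in every pale seedling and the carrier parents but absent from noncarriers. Clone it, because its identical tails hinder direct sequencing, and confirm that element sequence continues past your primer into the flank. Design primers on either side of the insertion. Together they detect the intact allele, and either one with the element primer detects the insertion. Cosegregation establishes linkage rather than cause. If nothing cosegregates, try more walkers, since recovery may be incomplete.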